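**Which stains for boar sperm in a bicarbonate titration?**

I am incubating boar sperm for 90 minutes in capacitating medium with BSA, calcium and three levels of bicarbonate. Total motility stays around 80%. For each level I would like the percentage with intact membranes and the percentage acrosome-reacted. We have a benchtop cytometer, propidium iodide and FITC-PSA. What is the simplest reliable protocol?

**Best answer**

Most people stain unfixed sperm and gate on singlets, but capacitating medium makes motile sperm stick head to head. That gate discards living cells, which can lower apparent integrity by 20–30 points and inflate total acrosome reaction.

Instead, apply a fixable viability dye for 30 minutes, then fix in 2% paraformaldehyde. Only afterward, disperse the clumps with 1% Triton X-100 and Accumax, and add FITC-PSA (dim means reacted). Percent intact should roughly match or exceed percent motile in a separate aliquot. This approach comes from stallions, so confirm it in boars.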